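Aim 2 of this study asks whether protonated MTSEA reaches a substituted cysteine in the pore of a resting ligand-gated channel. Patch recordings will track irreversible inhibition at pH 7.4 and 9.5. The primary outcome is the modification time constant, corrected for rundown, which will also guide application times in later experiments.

We will test both 2 and 0.1 mM at each pH, because millimolar reagent may nearly saturate modification. If slow conformational exposure limits the rate, tenfold depletion may cause only twofold slowing, and additional thiolate may provide no acceleration.

Before assigning a species or predicting rates, we will regress τ on inverse charged and inverse neutral concentration separately, with unconstrained intercepts. The preferred species must place every condition in rank order along one rising line. Because evidence for saturation is sparse, we will estimate the floor from that intercept and use proportional scaling if it is negligible.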